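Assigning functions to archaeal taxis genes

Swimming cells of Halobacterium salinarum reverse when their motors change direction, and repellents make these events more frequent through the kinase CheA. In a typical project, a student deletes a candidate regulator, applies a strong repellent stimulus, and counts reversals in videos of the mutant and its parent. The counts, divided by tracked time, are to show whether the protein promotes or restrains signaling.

One strong stimulus cannot settle this question, because switching need not rise steadily with kinase activity. In Myxococcus xanthus, cells lacking the inhibitory function of the FrzE receiver domain reverse unusually often under weak stimulation, yet almost stop under strong stimulation. Excess signal is the probable cause, although the mechanism is unresolved. Whether an archaeal pathway behaves similarly has to be tested.

Begin with a stimulus series running from zero through the parent's plateau, with extra points near half the plateau dose. Include a kinase null, score the same interval after each stimulus, and distinguish true reversals from pauses. Plot the rates without imposing a saturating curve. A mutant that exceeds its parent at first and then sinks below it may have lost an inhibitor.

Wherever switching collapses, weaken the pathway in that mutant, ideally by removing a nonessential amplifier if one is known. Restored reversals point to excess signal, whereas a shortage predicts no recovery. Finally, activate the pathway genetically where possible, to check that the collapse occurs without a potentially toxic repellent.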